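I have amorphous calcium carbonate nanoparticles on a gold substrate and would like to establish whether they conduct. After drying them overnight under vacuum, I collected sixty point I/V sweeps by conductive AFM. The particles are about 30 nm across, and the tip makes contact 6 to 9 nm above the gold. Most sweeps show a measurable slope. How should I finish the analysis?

The standard argument credits any current beyond tunnelling range to the particle, but leakage can produce such current up to around 20 nm. Other labs report mixed limits, some far lower, so test your instrument.

Measure insulating vaterite and conducting gold particles under your exact conditions, across and beyond your heights. Plot dI/dV near zero bias against tip height, ignoring diameter. Accept sample slopes only above the height where vaterite reaches the noise and gold remains high. If 6–9 nm lies below that, call your sweeps inconclusive and measure thicker, continuous pieces.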